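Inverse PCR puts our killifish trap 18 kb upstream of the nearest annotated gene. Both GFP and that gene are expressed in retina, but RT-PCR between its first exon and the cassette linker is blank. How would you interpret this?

The blank is expected, because the annotated first exon lies downstream of your insertion and can't splice into it. My best bet is that you've trapped that gene after an unannotated upstream exon, provided the cassette faces the same way. Killifish 5' annotations are often incomplete, and an 18 kb intron is plausible.

Alternatively, the cassette is responding to a shared retinal enhancer or has trapped a separate transcript.

Check orientation and retinal RNA-seq for upstream exons, then run 5' RACE on eye RNA. Prime inside GFP, since a cryptic acceptor could splice out the linker. If you recover a new exon, RT-PCR from it to the gene's exon 2 or 3 in wild-type retina will test the connection. Avoid annotated exon 1, which may be skipped. A transcript starting within or just beside the vector favours enhancer trapping.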